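A biofilm assay is meant to measure how much bacterial growth clings to a well. Dissolving all the stain merges a ring at the air surface with a film on the bottom, and a heavy ring can hide a large change in the film. Whenever distinguishable parts share one total, a strong response can look slight, so the parts need inspecting first.

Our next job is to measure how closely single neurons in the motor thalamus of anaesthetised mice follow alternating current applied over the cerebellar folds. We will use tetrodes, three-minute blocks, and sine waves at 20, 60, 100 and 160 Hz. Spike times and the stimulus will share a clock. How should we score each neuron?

The stimulus cycle is our well, and its two halves are the ring and the bottom. Stain only adds, but the standard phase-locking value (PLV) sums directions, so spikes in opposite halves subtract. It could label an excellent follower unresponsive.

In rats, thalamic spikes often lock to two phases 180° apart, especially at the most effective frequencies, probably because differently oriented Purkinje cells respond on opposite half-cycles. Mice also have a folded cerebellum, so suspect the same and check as follows.

1. Subtract a moving cycle-averaged artifact template, since artifact harmonics can imitate paired peaks.
2. Draw phase histograms for every neuron and frequency.
3. Calculate PLV from the original phases and again from doubled phases, which brings opposite peaks together.
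4. Accept a response if the larger value exceeds 4.2/√N for N spikes, and call it bimodal if the doubled score is the larger.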